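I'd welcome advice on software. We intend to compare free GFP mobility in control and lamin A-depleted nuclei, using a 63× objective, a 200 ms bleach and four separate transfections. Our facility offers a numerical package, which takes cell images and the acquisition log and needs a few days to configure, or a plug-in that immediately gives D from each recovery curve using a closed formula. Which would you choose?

Consider what the quick route assumes: a single kind of mover, disturbed in no time at all. When such assumptions fail, a fit seldom fails visibly. It adjusts the one rate it has, so a handful of slow movers can pass for a modest slowing of everything.

During your 200 ms, fast GFP will move in and out of the beam while any slow GFP stays and bleaches heavily. Should depletion create a slow pool of just a few percent, the plug-in could return a substantially lower D with the fast D unaltered. You might then credit lamin A with controlling bulk diffusion. Neglecting movement during the bleach also pushes D down.

Take the numerical package, but don't switch on two pools by default. Published findings on slow free GFP are inconsistent, and you need to check your own line. Enter the nuclear outline, the actual bleach duration and the delay before imaging, and adjust the bleaching rate to reproduce the first profile. Fit controls and depleted cells with the slow fraction at zero. Then free it, starting around 0.05 with coefficients of 50 and 1 µm²/s. Retain it only where it cures a residual pattern that repeats across transfections. If the slow coefficient wanders, share it across nuclei and confirm that your conclusion survives fixing it at 0.5 or 1 µm²/s. Finally, compare fast D and slow fraction as separate outcomes.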